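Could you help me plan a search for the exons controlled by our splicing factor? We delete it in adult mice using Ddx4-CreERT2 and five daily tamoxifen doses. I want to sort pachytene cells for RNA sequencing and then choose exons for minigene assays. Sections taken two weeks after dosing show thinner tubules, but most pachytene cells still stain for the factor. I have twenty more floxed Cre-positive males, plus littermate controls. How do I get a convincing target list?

The natural move is to add tamoxifen or wait longer, but your thin tubules suggest that you are already too late. Spermatocytes can clear a protein in days. If they then die without replacement, you will sequence mostly cells that escaped deletion and miss real splicing changes.

Spend nine males on days 0, 2 and 4 after the final dose, alongside injected controls. On staged sections, stain for SYCP3, H1t and your factor. Count mid-to-late pachytene cells per tubule and multiply by the fraction lacking the factor to get your usable yield. Add TUNEL to see when death begins.

Sort the remaining animals on the first day that gives mostly negative cells in nearly normal numbers. Day 2 is a fair guess, although it has little support across genes. Add later dates if numbers hold and depletion is still rising.

Fix part of a testis from each donor and confirm depletion before making libraries. Compare matching substages, and choose minigene candidates from exons that change consistently at this early date.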